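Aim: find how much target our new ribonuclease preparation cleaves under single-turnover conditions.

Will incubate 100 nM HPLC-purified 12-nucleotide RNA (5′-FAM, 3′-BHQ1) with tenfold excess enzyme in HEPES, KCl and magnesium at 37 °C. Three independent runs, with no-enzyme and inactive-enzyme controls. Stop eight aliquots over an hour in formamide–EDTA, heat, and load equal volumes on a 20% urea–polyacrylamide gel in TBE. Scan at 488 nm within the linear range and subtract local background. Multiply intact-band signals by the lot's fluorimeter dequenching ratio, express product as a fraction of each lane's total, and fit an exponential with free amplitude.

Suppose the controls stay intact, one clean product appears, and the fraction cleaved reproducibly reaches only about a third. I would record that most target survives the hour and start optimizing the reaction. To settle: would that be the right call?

A plateau at one third could have a chemical explanation. The preparation might be mostly inactive, making the tenfold excess only nominal, or some RNA might be folded into a resistant form. Both are possible, but they matter only if the fraction is calculated correctly. Background degradation is unlikely given the intact controls and single product, and the invisible quencher-bearing fragment is harmless because each cleavage still yields one fluorescent fragment.

The weak point is the dequenching ratio. Intact RNA does need a brightness correction, since BHQ1 remains attached in the gel. However, the fluorimeter ratio describes the molecule in solution, where a flexible or folded strand lets dye and quencher approach or touch. Urea disrupts that contact and expands the chain. Some energy transfer will persist across twelve nucleotides, but the intact band is probably less quenched than it was in the cuvette. Multiplying by the solution ratio would then exaggerate the surviving substrate.

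The error could change your decision. As a rough illustration, if the solution ratio were 30 and the true gel ratio 5, a reaction that was 75% complete would appear one third complete. Every run would reproduce that bias, the controls would still read as uncleaved, and the free amplitude would simply absorb it. Scanning within the linear range does not help, because the problem is brightness per molecule.

I would not yet record that most target survives or start optimizing. There is a substantial risk that you are underestimating cleavage, and I am fairly confident of the direction, though not the size. Make one change: replace the fluorimeter ratio with one measured in the gel, using equal known amounts of intact RNA and fully cleaved product, then recalculate your existing scans. With the right factor, corrected lane totals should stay constant over time, and the fraction cleaved should match the loss of raw intact signal relative to the no-enzyme lane. If the answer is still about a third, optimization is justified.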